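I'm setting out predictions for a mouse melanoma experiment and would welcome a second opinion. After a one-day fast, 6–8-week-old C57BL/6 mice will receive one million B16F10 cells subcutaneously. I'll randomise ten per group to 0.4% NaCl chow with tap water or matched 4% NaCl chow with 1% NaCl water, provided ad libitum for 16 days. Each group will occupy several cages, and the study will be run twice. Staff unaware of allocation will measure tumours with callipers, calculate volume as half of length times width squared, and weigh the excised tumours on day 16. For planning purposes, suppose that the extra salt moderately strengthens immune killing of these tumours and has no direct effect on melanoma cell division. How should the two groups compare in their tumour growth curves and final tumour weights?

Tumour growth reflects cell division minus cell loss. With division unchanged and immune killing moderately increased, net growth slows and the difference compounds. As a rough illustration, lowering net growth by 0.04 per day over ten days leaves tumours about a third smaller.

Salty food and water could reduce intake, allowing undernutrition to slow growth too. To rival the immune effect, this would probably require a sustained deficit of roughly 20% or more. Mice generally tolerate this regimen over such a period, drinking more and excreting the excess sodium while broadly maintaining weight. The initial fast is shared by both groups, and brief hesitation over new chow would be too small to explain a lasting difference. Body weights and cage food intake would confirm this.

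The calliper formula assumes a compact, roughly ellipsoidal mass whose depth resembles its width. Subcutaneous B16F10 forms discrete nodules that fit this reasonably well, although large ones become soft, haemorrhagic and necrotic. Concealing a one-third reduction would require the high-salt tumours to be about 50% larger by callipers, relative to their true volume, than the controls. There is little reason to expect such a systematic distortion, and excised weight provides a check independent of shape.

The high-salt group should therefore show a shallower growth curve and lower mean tumour weight on day 16. The curves should overlap initially, with tumours becoming palpable at roughly days 5 to 7, and then separate during the second week. Both groups should still develop progressively growing tumours, with some overlap between individual mice, since moderately stronger killing is unlikely to cause regression of B16F10. Final weights should broadly track final volumes, although the assumption does not fix the exact size of the reduction.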